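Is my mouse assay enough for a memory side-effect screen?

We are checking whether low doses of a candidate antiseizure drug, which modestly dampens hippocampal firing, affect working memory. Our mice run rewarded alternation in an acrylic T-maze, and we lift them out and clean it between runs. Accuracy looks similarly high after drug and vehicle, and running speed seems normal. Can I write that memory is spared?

Not yet. A mouse with mildly weakened spatial memory might still avoid the arm it just visited by recognizing a seam or scuff. Cleaning leaves those cues in place.

Add trials on which the apparatus gives no dependable hint. Set a rotatable, symmetrical plus maze among clear landmarks, always starting from south with north blocked. After the forced run, remove the mouse, turn the maze 90° or 180° either way, and reset the barriers. Reward the room position opposite the sample. Balance angles, directions, and sample sides, with no more than two alike in succession, since a predictable turn can make arm identity useful again.

Give at least four drug-free sessions of this before dosing. Then counterbalance drug and vehicle across stationary and rotated versions, with equal handling and delays near 10 seconds. Test the drug-by-task interaction before claiming that the versions differ, and use Bayes factors to assess sparing.

This approach rests on limited chemogenetic work in rats, so first verify that your vehicle-treated mice stay well above 50% with rotation.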